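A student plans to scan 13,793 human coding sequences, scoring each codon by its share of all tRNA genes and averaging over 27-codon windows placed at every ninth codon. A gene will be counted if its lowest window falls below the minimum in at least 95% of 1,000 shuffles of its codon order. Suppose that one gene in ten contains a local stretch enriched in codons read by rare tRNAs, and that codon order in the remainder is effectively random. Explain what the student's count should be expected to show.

Let's start with what a shuffle preserves. It keeps each gene's length and codon composition, so we are testing only order. We might worry that searching many overlapping windows guarantees a low one, but every shuffle gets the same search. Comparing minimum with minimum accounts for that.

Next, let's count the chance passes. A randomly ordered gene passes about 5% of the time, so our roughly 12,414 random genes contribute about 620, give or take 25. If no gene had a real stretch, we would expect about 690.

How many of the 1,379 real cases would we miss? The nine-codon step costs little, since some window overlaps any 27-codon stretch by at least 23 codons. Weak enrichment matters more, especially in long genes, whose shuffles often produce low windows. Detecting half would bring our total to about 1,310, and detecting all would bring it to about 2,000.

So we expect a count above the chance level of 690, approaching 2,000, or 14.5%, if the stretches are strong. That excess is valid evidence of local clustering. We should report it against the baseline, since the raw count includes roughly 620 chance hits and omits the weaker real stretches.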